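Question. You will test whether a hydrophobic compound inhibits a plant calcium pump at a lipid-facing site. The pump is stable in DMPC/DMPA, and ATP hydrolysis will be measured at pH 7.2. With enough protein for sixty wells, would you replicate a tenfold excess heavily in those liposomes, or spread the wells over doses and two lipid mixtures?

Model answer. The compound must travel through the material holding its target. Any such material may restrict passage and create a false negative, which replication only repeats. Similarly, a porous divider can hide lipid transfer between cultured cells, possibly by retaining the carriers.

Here the bilayer could make a real inhibitor seem inert. A bacterial transporter can need roughly thirty times more inhibitor in DMPC/DMPA than in native-like POPE/POPG, perhaps through poorer penetration. Whether this pump behaves likewise needs checking.

I would therefore spread the wells, comparing DMPC/DMPA with a plant-like mixture at equal lipid-to-protein ratios. Each series would run from equimolar to at least 300-fold, with identical preincubation and its own solvent control. I would favour whichever lipids allow low-dose inhibition, since heavy loading can disrupt bilayers.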